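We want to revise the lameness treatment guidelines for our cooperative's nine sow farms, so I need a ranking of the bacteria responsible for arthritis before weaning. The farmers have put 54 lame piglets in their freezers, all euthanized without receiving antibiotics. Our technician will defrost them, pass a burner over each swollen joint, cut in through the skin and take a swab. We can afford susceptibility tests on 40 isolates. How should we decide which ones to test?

Your choice of isolates depends on whether they came from the joint, so make one change before collecting any: put 70% alcohol on the skin before flaming it. A brief flame can miss bacteria in hair and creases, and thawing gives them time to multiply. With the burner alone, more than half your cultures could be mixed, and your guidelines might end up targeting skin flora.

1. Thaw the piglets cold and leave the body cavities closed until swabbing is finished.
2. Choose the two worst joints per animal, plus a normal-looking opposite joint where there is one. Sample this control first.
3. Clean off dirt and disinfect the skin with 70% alcohol.
4. Let it evaporate, and move the bottle and wipes away from the burner.
5. Flame for 2–4 seconds and incise with a fresh sterile blade.
6. Rub the synovial membrane with the swab, avoiding the cut edges. Send it in Amies medium that day.
7. Open the joint fully and record its lesions.

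Expect roughly half as many mixed cultures, which still leaves plenty. The evidence for that gain is limited, so track mixed cultures divided by joints sampled from your first batch, separately for affected joints, controls and each joint type. If the fraction stays high, consider aspirating future cases under sedation or immediately after euthanasia.

For the ranking, compare each species' frequency in affected and control joints. *Staphylococcus hyicus* can cause arthritis but also lives on skin, so finding it about equally often in both says little. A clear excess in affected joints is more convincing, although some normal-looking joints may be infected too.

Spend your 40 tests on known pathogens recovered in moderate or profuse pure growth from joints with lesions, and request histology where you are unsure.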